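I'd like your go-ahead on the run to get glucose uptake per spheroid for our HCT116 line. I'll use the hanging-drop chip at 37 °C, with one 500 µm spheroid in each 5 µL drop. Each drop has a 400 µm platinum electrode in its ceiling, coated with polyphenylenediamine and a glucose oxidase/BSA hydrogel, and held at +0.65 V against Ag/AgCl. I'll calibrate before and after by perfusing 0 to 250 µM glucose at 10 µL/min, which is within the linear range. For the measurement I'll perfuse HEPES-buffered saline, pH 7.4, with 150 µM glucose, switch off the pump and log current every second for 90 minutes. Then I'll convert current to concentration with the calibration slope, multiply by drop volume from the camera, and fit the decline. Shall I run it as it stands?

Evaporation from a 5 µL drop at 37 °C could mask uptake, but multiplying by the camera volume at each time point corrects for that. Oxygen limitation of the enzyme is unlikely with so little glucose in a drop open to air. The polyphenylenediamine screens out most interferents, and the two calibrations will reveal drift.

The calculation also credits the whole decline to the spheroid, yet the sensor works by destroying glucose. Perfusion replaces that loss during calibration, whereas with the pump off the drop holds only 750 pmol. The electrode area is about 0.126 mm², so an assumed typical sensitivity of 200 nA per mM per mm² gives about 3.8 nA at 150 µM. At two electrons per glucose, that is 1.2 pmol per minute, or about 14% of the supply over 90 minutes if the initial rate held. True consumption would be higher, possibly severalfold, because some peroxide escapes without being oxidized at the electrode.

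A drop that receives no fresh glucose also has no outflow for this product, so the peroxide needs its own balance. If as much escapes as is collected, 1.2 pmol per minute into 5 µL adds about 0.24 µM each minute, or up to 7 µM in half an hour. That looks small beside 150 µM glucose, but comparing concentrations assumes that the sensor responds equally to both, and peroxide needs no enzyme step to be detected.

Neither the relative sensitivity nor the rate of peroxide removal follows from the stated design. It is an empirical matter that a few micromolar can give about as much current as all this glucose on some chips, although others are barely affected. Where that happens, current stays high as glucose falls, and uptake is badly underestimated.

The run should wait for a 90 minute stopped-flow pilot at the planned volume and concentration, with an enzyme-free coated electrode beside each sensor and some drops left without spheroids. If that electrode stays near baseline, use the planned conversion and subtract the empty drops' loss rate at matching glucose concentrations. If its current becomes a substantial share of the signal, extend the recording to several hours and obtain uptake from a model that includes peroxide production and clearance alongside glucose consumption by both sensor and spheroid.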